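Some blood analysers sort white cells into types by staining an enzyme inside them. Isolation makes neutrophils release that enzyme, so some stain weakly and are logged as monocytes. Running more samples cannot help, since a marker lost under stress pushes every count in the same direction.

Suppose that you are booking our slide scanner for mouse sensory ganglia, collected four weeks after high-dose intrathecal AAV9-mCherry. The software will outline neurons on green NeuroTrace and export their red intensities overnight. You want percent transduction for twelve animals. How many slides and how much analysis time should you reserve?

Your booking depends on whether the identifying stain withstands the treatment. NeuroTrace is the counterpart of the enzyme, except that an unstained neuron would vanish from the export altogether. Losing bright cells would give you a precise underestimate with no warning of injury.

With high-dose intrathecal AAV9-GFP, some very bright neurons lack NeuroTrace and some neurons are replaced by satellite cell nodules. The cause is unsettled, and for mCherry we can only suspect the same. Reserve an adjacent hematoxylin and eosin slide per ganglion for blind lesion scoring, plus a manual pilot session. In it, search unsaturated red images for nucleated, neuron-shaped cells without outlines, adding them to positives and totals. If these are almost absent and the tissue is healthy, run overnight. Otherwise, book manual review for all twelve animals.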